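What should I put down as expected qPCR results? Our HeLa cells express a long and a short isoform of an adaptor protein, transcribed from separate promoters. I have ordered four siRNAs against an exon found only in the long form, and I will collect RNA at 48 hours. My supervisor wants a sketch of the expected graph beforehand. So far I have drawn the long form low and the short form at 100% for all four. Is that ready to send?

Best answer: Redraw the short form as uncertain in both directions. An siRNA matching one isoform often reproducibly raises or lowers the others, even across separate promoters. The direction depends on the siRNA, and the change is usually smaller than the target's, so predict a skewed ratio. Some siRNAs may leave the short form alone, but only a pilot can tell you which. Measure both isoforms for each siRNA against a non-targeting control in three independent transfections. Report both levels as 2^(−ΔΔCt), along with the long level divided by the short.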